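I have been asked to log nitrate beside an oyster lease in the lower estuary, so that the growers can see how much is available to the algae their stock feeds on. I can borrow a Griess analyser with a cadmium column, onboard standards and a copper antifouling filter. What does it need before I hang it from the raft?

Each reading comes from water drawn through the filter, reduced and turned into dye. When that filter is copper, estuarine water loses between a fifth and most of its nitrate signal. I would never notice, because the tidal pattern survives, the onboard standards bypass the intake, and clean standards can read correctly even through copper.

Any copper part the growers insist on, even a guard, will need comparing against plastic in water freshly collected at the lease. I will order a 0.45 µm polyethersulfone filter and build the whole intake from plastic.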